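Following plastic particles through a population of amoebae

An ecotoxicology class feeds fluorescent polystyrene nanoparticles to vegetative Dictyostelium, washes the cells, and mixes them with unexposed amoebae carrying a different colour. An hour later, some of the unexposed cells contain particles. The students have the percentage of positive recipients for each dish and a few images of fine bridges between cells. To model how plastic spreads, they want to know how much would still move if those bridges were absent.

The bridge-free dish should receive 50 µM cytochalasin D. Latrunculin, the familiar choice from mammalian work, has the opposite effect in this amoeba. Expect roughly 25 times as many nanotubes in 10 µM latrunculin B, and expect tubes in 5 µM latrunculin A too. Microtubules may support them once F-actin is lost, so rounded cells can still be well connected.

Begin with four dishes: solvent alone, 50 µM cytochalasin D, 10 µM latrunculin B, and the two drugs together. Natural tubes are scarce, so an empty field means little by itself. The latrunculin dish proves that your microscope reveals tubes, and the mixture tests whether cytochalasin suppresses them. Equalize the DMSO, which comes to 0.35% with stocks of 20 mM cytochalasin D and 10 mM latrunculin B.

Incubate for 20–60 minutes at 22 °C, and leave the drugs in throughout the measurement. Since fixation damages tubes, examine living cells. Take z-stacks in 0.2–0.5 µm steps over at least ten fields per condition, in three independent experiments. Use brightfield or a freshly added membrane stain to find thin connections lying at least partly above the substrate.

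Express both tubes and connected cells per 100 cells. Tubes should be plentiful with latrunculin alone and essentially absent wherever cytochalasin is present. Score about 1,000 cells per condition, because zero among N cells gives an approximate 95% upper limit of 300/N tubes per 100 cells, assuming independence. Once this check passes, subtract the percentage of positive recipients in cytochalasin from that in solvent.

Call the difference cytochalasin-sensitive transfer. The drug can also hinder movement and the engulfment of released particles, so watch particles cross a bridge before crediting that route. The evidence is limited to vegetative Dictyostelium in HL5 and concerns tube suppression, with the effect on transfer still unestablished. In another medium, repeat the counts and adjust dose or timing if tubes persist.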